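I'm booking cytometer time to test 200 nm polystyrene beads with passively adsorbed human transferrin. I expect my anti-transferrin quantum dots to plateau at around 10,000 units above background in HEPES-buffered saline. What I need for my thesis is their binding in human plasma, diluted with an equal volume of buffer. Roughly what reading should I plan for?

Plan for about 500–2,000 units, or 5–20% of your buffer value, and that is with the free transferrin already depleted. Quoting the buffer figure would overstate plasma binding by roughly five to twenty times.

Prepare two probe titrations, one in buffer and one in 50% transferrin-depleted plasma, and agitate them at 37 °C for an hour. Run them unwashed alongside probe-only blanks, with scatter thresholds that leave out free dots. Begin with beads at 0.5 mg/mL, going higher if side scatter does not clear background. You are deliberately collecting many beads per event, so every tube needs the same concentration, including after washes.

If the plasma plateau is lower, add two tubes. Give one an hour in depleted plasma, then wash and label in buffer. A dim result points to epitope loss or lasting coverage. Coverage is plausible because these beads acquire firmly bound plasma proteins. Label the other in buffer, wash, and read in depleted plasma. A dim result there points to optical interference or shed probe. If both are as bright as the buffer sample, plasma hinders binding.

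Put both plateaus in your thesis, and use the plasma one to answer your question.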